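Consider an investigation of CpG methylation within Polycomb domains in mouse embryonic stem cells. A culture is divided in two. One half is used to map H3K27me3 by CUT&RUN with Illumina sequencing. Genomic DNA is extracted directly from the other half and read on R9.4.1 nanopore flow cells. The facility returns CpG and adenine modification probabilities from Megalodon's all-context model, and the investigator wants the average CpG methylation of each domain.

The nanopore DNA here never met an adenine methyltransferase, since the histone mark was mapped in separate cells. That matters because Megalodon's all-context model loses CpG accuracy when added 6mA distorts the nearby current, as in DiMeLo-seq. Such reads need Nanopolish or nanoHiMe for their CpGs. Native mouse DNA has negligible 6mA, whatever columns the output contains, and Megalodon performs well on it. Use the delivered calls. Within each CUT&RUN domain, divide the number of methylated CpG calls by the total number of confident CpG calls.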